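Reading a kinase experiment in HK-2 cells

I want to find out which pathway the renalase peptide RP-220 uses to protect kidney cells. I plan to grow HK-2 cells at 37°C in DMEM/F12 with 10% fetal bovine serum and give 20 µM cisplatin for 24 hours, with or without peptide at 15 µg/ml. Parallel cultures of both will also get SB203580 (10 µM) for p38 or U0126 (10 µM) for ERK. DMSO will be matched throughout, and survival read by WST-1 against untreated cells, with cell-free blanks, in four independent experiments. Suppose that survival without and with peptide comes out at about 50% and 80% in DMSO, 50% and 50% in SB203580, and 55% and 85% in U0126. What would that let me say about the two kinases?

If the conclusion proved wrong, one suspect would be that SB203580 harmed the cells and merely cancelled the peptide's benefit. Your design largely answers that. Toxicity sufficient to pull 80% down to 50% should also pull the cisplatin-only cultures down to roughly 30%, yet they stay at 50%, well above the assay floor. You would need a hidden protective effect to offset the toxicity almost exactly, and only without peptide, which is unlikely. The same comparison argues against the inhibitor simply suppressing WST-1 reduction.

What your controls cannot see is what each drug inhibited inside the cells. At 10 µM, SB203580 should block p38α and p38β well, but it can also affect kinases such as RIPK2 and reduce Akt activation. To mislead you, one of those side effects would have to remove essentially all the protection while p38 blockade removed none. That is possible, and it limits how firmly you can name the kinase, but p38 remains the likelier explanation. Conversely, U0126 could have failed to suppress ERK, although 10 µM normally inhibits the upstream kinases MEK1 and MEK2 strongly, even in serum.

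The peptide thus adds 30 percentage points in DMSO, none in SB203580 and 30 in U0126. You can say that its protection against cisplatin, measured by WST-1, is abolished by SB203580 and preserved in U0126, supporting a requirement for p38 activity and no detectable requirement for MEK–ERK signalling. The five-point rise with U0126 occurs with and without peptide, so it does not alter that reading. These data do not show whether the peptide itself activates either kinase. Blots for phospho-p38 and phospho-ERK would address that and verify the U0126 block, while an unrelated p38 inhibitor or p38α knockdown would firm up the assignment.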